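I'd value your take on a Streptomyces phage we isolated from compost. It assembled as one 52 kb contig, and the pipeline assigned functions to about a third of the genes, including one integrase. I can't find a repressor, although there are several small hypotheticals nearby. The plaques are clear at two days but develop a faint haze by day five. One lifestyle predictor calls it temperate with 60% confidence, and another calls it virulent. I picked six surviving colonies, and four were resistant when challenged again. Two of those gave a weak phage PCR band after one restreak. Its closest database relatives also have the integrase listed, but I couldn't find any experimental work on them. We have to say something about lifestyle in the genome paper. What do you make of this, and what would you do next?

It's probably temperate. The integrase is your best evidence, and repressors are easily missed. However, the haze and survivors could reflect resistant mutants, and weak PCR bands could be carryover.

Take the four resistant isolates through three rounds of single-spore purification, then repeat the PCR and spot their supernatants on the parent strain, with and without mitomycin C induction. Sequence one that stays positive, looking for phage-host junctions. A stable integrated prophage, immunity and phage release would settle it. If all lose the phage, screen twenty more from the haze, or try another host. Meanwhile, run the small hypotheticals through HHpred for helix-turn-helix domains. Include the integrase and check for a full tyrosine or serine recombinase catalytic domain, since the relatives may simply have inherited the same database label.

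If you must submit now, write: "The phage encodes a putative integrase and is predicted to be temperate, although no repressor was identified and stable lysogeny has not been demonstrated."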